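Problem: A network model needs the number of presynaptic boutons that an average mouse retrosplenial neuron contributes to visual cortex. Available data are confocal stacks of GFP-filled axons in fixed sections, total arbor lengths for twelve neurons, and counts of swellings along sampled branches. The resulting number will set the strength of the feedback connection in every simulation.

Remedy: Correct the counts before scaling up. A fill shows volume, so it includes swellings without synapses and hides synapses on smooth shafts. Using electron microscopy of the same axons, measure p, the synaptic fraction of swellings, and s, the fraction of presynaptic sites detected optically. Multiply swellings per micrometre by p/s, then by arbor length.

Otherwise, report raw swelling density and rerun the model across stated, assumed ranges of both fractions. Laboratories disagree on these errors, so check any borrowed factor in your own pathway, and do not presume they cancel.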